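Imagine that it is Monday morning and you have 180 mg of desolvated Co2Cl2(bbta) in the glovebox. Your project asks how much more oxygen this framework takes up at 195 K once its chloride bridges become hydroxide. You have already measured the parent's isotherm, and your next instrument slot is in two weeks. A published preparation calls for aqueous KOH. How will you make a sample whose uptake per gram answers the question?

Your most important decision is the base, and I would choose ammonia. The KOH preparation can give you considerable cobalt hydroxide, Co(OH)2, mixed into the framework. We think abundant hydroxide competes with the linker for cobalt. Your balance counts that by-product, although it holds almost no oxygen.

Work out what ammonia offers. Hydroxide concentration is approximately the square root of Kb times the base concentration. With Kb at 1.8 × 10⁻⁵, one molar ammonia gives about four millimolar. Whenever the framework consumes some, the equilibrium supplies more.

So take a starting diffraction pattern, and put your 180 mg into 180 mL of 1 M aqueous ammonia at room temperature. On Tuesday, after 24 hours, filter and add a fresh 180 mL. Do so again on Wednesday. Don't skimp on volume or changes, because they carry the chloride off.

On Thursday, move the solid into water for three days, replacing it daily and carrying on if it remains basic. Filter, rinse with methanol, and expect a yellow-orange solid. Heat that at 160 °C under vacuum for 12 hours, and keep it under nitrogen afterward.

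Now ask two questions. Did the exchange finish? Chlorine should be down to traces, with one O–H stretch around 3650 cm⁻¹. If chloride lingers, soak again. Is the solid pure? Inspect the copper-radiation pattern near 19, 32.5 and 38 degrees two-theta for Co(OH)2. Weak or amorphous contributions can escape you, so also compare the elemental analysis with the theoretical 23.25% carbon, 1.30% hydrogen and 27.11% nitrogen. A good sample should have a BET area of roughly 1,500 m²/g and take up a little over twice as much oxygen as its parent at 1 bar.

This advice rests on sparse evidence, results differ from lab to lab, and the recipe may not be optimal. Let those checks decide whether you trust your sample.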